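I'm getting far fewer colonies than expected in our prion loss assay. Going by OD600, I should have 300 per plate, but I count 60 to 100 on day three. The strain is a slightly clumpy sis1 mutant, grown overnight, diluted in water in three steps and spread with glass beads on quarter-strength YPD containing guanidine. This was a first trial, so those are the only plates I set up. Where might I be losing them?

Most likely you plated fewer colony-forming units than the OD suggested. A clump gives only one colony, and cells per OD vary severalfold with cell size and spectrophotometer, which could easily explain your gap. Keep the plates incubating, though, because day three is early.

These are the causes I'd consider, in order:

1. Clumping or the OD conversion is misleading you. Count in a hemocytometer, scoring each clump as one unit, and dilute from that number. Vortex hard or sonicate briefly first, since clumps can also give mixed colonies that mimic sectoring.

2. Some colonies are late. A sis1 mutant may grow slowly on guanidine, so mark today's colonies and recount on days five and seven. Cured and uncured cells can grow at different rates, so early scoring could bias your loss frequency.

3. Some cells aren't forming colonies. The mutant may survive poorly overnight or be sensitive to guanidine. Use a log-phase culture and check for dead cells with methylene blue. If your plates are at room temperature, use 30°C if the mutant allows it, since the usual 3 mM guanidine can slow or prevent even wild-type colony formation at about 22°C.

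4. Cells are being lost in handling. Clumps settle quickly, so vortex before every transfer, pipette at least 100 µL and plate promptly. Beads usually retain too few cells to explain this much.

Next time, spread the same counted suspension on quarter-strength YPD with and without guanidine, in triplicate, with the wild-type parent alongside. Include your current dilution and one four times as concentrated so that you get scorable plates either way.

If colonies match the microscope count, the OD estimate was the problem. A shortfall on both media points to viability or handling. A shortfall only on guanidine means drug sensitivity, or a plate error or cool incubation if the parent suffers too.

Should the mutant prove sensitive, try 1 to 2 mM guanidine in liquid culture, confirm that this cures the parent, and plate timed samples without drug. That also stops guanidine curing from continuing as the colonies grow.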